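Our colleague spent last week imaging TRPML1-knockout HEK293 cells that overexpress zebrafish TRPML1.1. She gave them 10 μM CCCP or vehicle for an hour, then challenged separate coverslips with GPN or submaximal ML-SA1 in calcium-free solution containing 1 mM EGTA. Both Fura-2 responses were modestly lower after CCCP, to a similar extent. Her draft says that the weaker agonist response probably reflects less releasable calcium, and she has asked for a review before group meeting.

Her reading is reasonable. Store content becomes a poor guide to the agonist response when oxidants sensitize the channel being tested. With mammalian TRPML1, sustained ROS exposure can increase opening enough to enlarge the ML-SA1 peak even as leak shrinks the GPN response.

Her cells, however, carry zebrafish TRPML1.1 in a knockout background. That channel responds to ML-SA1 but is not activated by oxidants, and no native TRPML1 remains. There is therefore no expected gain in gating to offset a lower driving force, and a smaller store should give a smaller peak.

She should finish the analysis as planned. That means subtracting each baseline, dividing CCCP peaks by matched vehicle peaks, and showing both ratios with their variation across independent platings. A parallel decline fits reduced content, whereas a decline confined to ML-SA1 would have pointed to inhibited or fewer channels.

The phrase "releasable calcium" is suitably cautious, since GPN is indirect and can also draw on the ER. These traces do not establish why the pool fell, but her sentence can stand.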